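Dear student,

When does a missing band mean a missing protein? On blots of intact membrane complexes, an antiserum may overlook a mutant's full-size channel that an antibody to its tag reveals. The channel has assembled, but the antiserum's sites are possibly folded away.

Likewise, an antibody can find the sugar-bearing protein α2δ1 bound to one receptor subunit and miss it with others, perhaps because sugars intervene. A second antibody finds it with all of them. Each negative says more about recognition than presence, which brings me to your plan.

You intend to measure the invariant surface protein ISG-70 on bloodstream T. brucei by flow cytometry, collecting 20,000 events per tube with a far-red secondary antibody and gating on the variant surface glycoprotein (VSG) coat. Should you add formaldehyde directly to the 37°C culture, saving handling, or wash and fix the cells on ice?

Your antibody must pass through a packed layer after you have cross-linked it, and whatever it cannot reach goes uncounted. ISG-70 is your overlooked channel, with VSG as the suspected obstruction. You could gate beautifully and call positive cells negative.

Changing antibodies, as on the blots, may not help if the whole layer is closed. On slides, warm fixation abolishes ISG-70 staining despite Triton, probably by knitting VSG over it. I suspect the cytometer will agree.

So take the second route. Add five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, wash at 4°C, and fix in 3% formaldehyde for 10 minutes at 0°C. Run one warm-fixed tube at identical settings. It should lose ISG-70 signal while keeping VSG.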